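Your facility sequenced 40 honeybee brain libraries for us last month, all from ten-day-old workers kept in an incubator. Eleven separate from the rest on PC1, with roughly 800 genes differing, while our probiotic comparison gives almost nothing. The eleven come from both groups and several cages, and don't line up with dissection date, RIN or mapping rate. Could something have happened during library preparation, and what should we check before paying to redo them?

Library preparation could do this, but my first suspicion is that the eleven are forager-like bees. Some caged workers make that switch by about day 8, even in a dark incubator, and differ in hundreds of brain genes, enough to obscure a small treatment effect. Next would be neighbouring tissue carried over during dissection, especially hypopharyngeal gland. Remaking libraries from the same RNA would fix neither, so hold off paying.

The quickest test is to look at the fifty strongest genes on each side of PC1. Modest changes in both directions that match known nurse and forager brain markers suggest maturation. Very large differences in major royal jelly proteins, apisimin, alpha-glucosidase or glucose oxidase suggest gland, while opsins and arrestins suggest retina. Carryover tends to be lopsided, with one tissue's abundant transcripts rising together, and needn't affect RIN or mapping.

If you froze the bodies unwashed, extract each gutted abdomen in hexane for ten minutes and run the hydrocarbons by GC-MS alongside hive nurses and pollen foragers. Forager-like bees should cluster with the foragers and, if you have records, average lower weights and smaller hypopharyngeal glands. Check abdominal fat, vitellogenin and ovaries too, since queenless workers can also become reproductive.

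To check preparation, ask us for the batch, plate position, RNA input, PCR cycles and lane for each sample, and add your own extraction batches and who dissected each bee. Compare the eleven with the rest for duplication, insert size, GC content, gene body coverage, ribosomal and intronic reads, and genes detected. A shared plate column or batch, or consistently low complexity, would implicate processing. In that case, or if nothing else explains it, remake three odd and three ordinary libraries together from leftover RNA. If the split persists, it was already in the RNA.

For maturation or tissue carryover, keep all forty and add hydrocarbon class, a marker score or one or two surrogate variables to the model, accounting for cage as the unit of treatment. First check that the probiotic hasn't changed the proportion of forager-like bees, because adjusting would then hide part of its effect. Repeat without the eleven as a sensitivity check. If there is still almost nothing, any probiotic effect on whole brain expression is probably too small for this design to detect. Next time, collect extra bees and classify them before choosing brains.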